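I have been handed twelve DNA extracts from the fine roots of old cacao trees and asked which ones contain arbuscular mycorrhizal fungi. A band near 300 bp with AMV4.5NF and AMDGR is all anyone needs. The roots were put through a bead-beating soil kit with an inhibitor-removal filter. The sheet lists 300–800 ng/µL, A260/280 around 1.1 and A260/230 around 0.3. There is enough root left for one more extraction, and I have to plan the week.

My instinct is to extract again, but those ratios only tell me that something besides DNA absorbs ultraviolet light. They cannot tell me whether it inhibits Taq after dilution. These preps have passed an inhibitor filter, and my target is short and multicopy, so little template is needed. I will let a trial PCR decide.

I will dilute each by its reading divided by 20, so 600 ng/µL gets thirtyfold, and use 2 µL per 25 µL reaction. The readings probably overstate the DNA, but coffee-root kit extracts this impure can amplify when diluted that way. Cacao may differ, so I will try a few tubes first.

A distinct band near 300 bp, with a blank no-template control, means I keep the prep. For any failure, I will try more and less template, and spike a reaction with amplifiable DNA. If the spike fails too, I have inhibition. If it amplifies, target is probably scarce or absent.

The spare roots stay in storage. Switching to CTAB could give slightly better ratios and still no band.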